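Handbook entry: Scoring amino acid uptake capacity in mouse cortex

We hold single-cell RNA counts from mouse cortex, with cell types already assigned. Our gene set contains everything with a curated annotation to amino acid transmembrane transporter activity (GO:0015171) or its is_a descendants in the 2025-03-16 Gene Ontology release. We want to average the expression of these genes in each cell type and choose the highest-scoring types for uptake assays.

Check the gene set before scoring. This release wrongly files glutamate-gated ion channels (GO:0004970) under amino acid transporters. Neurons express these channels abundantly, so their scores could rise for reasons unrelated to uptake.

1. List each descendant term with its definition and directly annotated genes, so you can see how every gene entered.
2. Ask whether each contributing definition requires an amino acid to cross the membrane. Curation cannot settle this, because evidence codes support gene-to-term assignments and say nothing about links between terms. Glutamate merely opens these channels, which conduct inorganic ions.
3. Trace each misfit toward the root to find the bad link, then subtract the misplaced term and its descendants. Removing GO:0004970 alone would leave its receptor subtypes behind.
4. Collect genes again from direct annotations, because propagated files may already contain the mistake. Keep genes with separate, valid transport annotations.
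5. Tabulate the families to verify the repair. Gria and Grin receptor subunits should be absent, while transporters such as Slc1a2 should remain.

Then calculate the scores and choose your cell types.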